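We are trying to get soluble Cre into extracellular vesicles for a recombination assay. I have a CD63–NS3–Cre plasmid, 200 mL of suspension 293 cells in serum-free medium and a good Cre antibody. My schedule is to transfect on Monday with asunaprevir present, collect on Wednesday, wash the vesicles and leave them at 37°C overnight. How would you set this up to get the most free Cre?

Leave asunaprevir out of the main culture and drop the overnight incubation. Uninhibited NS3 appears to cut slowly enough for some fusion to enter vesicles before releasing Cre. With the drug, Cre stays almost wholly attached, and even three days of warming after purification frees essentially no more. Harvest at 48 hours and isolate at 4°C. Give one small flask 3 µM drug to mark the uncut band. The supporting evidence is limited, so blot both preparations, compare free Cre per particle, and confirm that it survives proteinase K unless detergent is present.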